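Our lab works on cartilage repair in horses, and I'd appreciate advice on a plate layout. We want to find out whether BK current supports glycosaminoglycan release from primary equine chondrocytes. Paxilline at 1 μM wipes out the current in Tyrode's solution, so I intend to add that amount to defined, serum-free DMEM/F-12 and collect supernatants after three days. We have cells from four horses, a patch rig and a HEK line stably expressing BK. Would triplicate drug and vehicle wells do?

Settle the dose on your rig before using the horse cells for the main experiment. Block in Tyrode's solution doesn't guarantee block in DMEM/F-12. Even serum-free medium can weaken a drug within minutes, leaving you with a convincing false negative. The evidence is too limited to predict what paxilline will do.

1. Make 1, 3, 10 and 30 μM solutions, solubility permitting, in fresh Tyrode's, in medium warmed for 15 minutes, and in medium kept on chondrocytes for three days.
2. Apply each to your voltage-clamped HEK cells, including vehicle-only medium. Calculate percentage block as 100 × (1 − BK current with paxilline / BK current without it).
3. If 1 μM still blocks strongly on day three, keep it. Otherwise, lay out triplicates across a series reaching a dose that does, and check whether release per cell follows block.
4. If you raise the dose, add a second blocker, measure another secreted product, and confirm that your highest concentration spares secretion in BK-negative cells expressing related channels.

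Unchanged release counts against BK only if you have verified strong block in the three-day medium.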